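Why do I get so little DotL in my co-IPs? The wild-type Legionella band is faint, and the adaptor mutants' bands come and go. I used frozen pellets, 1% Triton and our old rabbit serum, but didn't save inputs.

My best bet for the faint wild-type band is poor extraction. DotL is an inner-membrane protein in a large complex, and Triton alone may leave much of it in unbroken cells or the discarded pellet. The mutants' bands may also vary with culture age, but without inputs, you can't yet tell whether they differ or are simply hovering around your detection limit.

- Improve lysis and solubilization first. Take about 20 to 50 OD600 units of fresh cells in late exponential phase, treat with lysozyme, and sonicate or French press in 50 mM Tris pH 7.5 and 150 mM NaCl with protease inhibitors. Compare 1% DDM with Triton for an hour at 4°C, since DDM often preserves membrane complexes better. Keep detergent in the washes, around 0.03% for DDM.

- The mutants may really contain less. Without IcmS, the ClpAP protease degrades DotL as cells enter stationary phase, so pellets collected on either side of that transition can differ. Check your recorded ODs and harvest all strains while density is still rising. The same may hold for ΔicmW, which you can check by blotting whole cells from both phases. IcmS and IcmW also bind DotL's C-terminal tail, so their loss could affect its association with your bait.

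- DotL may be aggregating when you prepare the gel samples. If you boil them, compare that with 37°C for 30 minutes in sample buffer.

- The serum may have weakened or may recognize native protein poorly. Try another aliquot and titrate about 2 to 10 µl per IP on protein A beads. If you also blot with rabbit antibody, use a conformation-specific secondary to reduce IgG background.

The quickest test is one wild-type run, blotting equal cell equivalents of whole cells, post-lysis pellet, cleared input and unbound material beside the eluate and a preimmune control. DotL in the pellet means poor extraction, DotL remaining unbound means poor capture, and a weak whole-cell band points to detection. If you are pulling on a partner, blot for that too, since good bait recovery without DotL suggests dissociation. In that case, try crosslinking washed cells with 1 mM DSP in PBS for 30 minutes, then quench with Tris.

When you return to the mutants, save 5% of every input and compare recovery against it.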